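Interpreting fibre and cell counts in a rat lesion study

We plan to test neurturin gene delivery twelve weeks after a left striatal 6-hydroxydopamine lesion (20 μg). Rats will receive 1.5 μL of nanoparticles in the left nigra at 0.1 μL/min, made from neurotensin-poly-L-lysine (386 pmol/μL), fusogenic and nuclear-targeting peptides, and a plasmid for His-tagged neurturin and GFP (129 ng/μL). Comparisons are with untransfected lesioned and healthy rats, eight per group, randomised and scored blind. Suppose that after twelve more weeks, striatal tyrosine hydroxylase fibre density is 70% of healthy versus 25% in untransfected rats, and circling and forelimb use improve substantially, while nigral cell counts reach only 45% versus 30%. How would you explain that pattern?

Let's divide fibres by cells. Untransfected rats give us 25 over 30, or about 0.8 of the normal fibre density per neuron. Treated rats give us 70 over 45, or about 1.6. So we have half as many counted neurons again, each supporting roughly twice the innervation. That fits dopamine neurons, which have huge, adaptable arbors and sprout in response to neurturin signalling through RET.

Could the needle, carrier, DNA or GFP have done this? Our untransfected group doesn't formally separate them from neurturin, and local injury can provoke some sprouting. But we are giving one slow 1.5 μL injection, with roughly 0.6 nmol of conjugate and 0.2 μg of DNA, millimetres from the striatum. The neurotensin stimulus is short-lived, and GFP has no recognised trophic action. For these to nearly triple fibre density in an established lesion, three months later, is unlikely. A GFP-only nanoparticle group would confirm the attribution.

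We should also remember that tyrosine hydroxylase marks a phenotype. Injured neurons can lose it and regain it, so some of our extra cells and fibres may have been there all along. With most cell death over by twelve weeks, this is the likeliest source of the higher count, and we have no reason to invoke new neurons.

Our best explanation is that neurturin revived surviving neurons and drove their axons to sprout and reinnervate the striatum. Movement depends on striatal dopamine release and tolerates a considerable deficit, so 70% fibre density can substantially improve circling and forelimb use while cell counts stay at 45%.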